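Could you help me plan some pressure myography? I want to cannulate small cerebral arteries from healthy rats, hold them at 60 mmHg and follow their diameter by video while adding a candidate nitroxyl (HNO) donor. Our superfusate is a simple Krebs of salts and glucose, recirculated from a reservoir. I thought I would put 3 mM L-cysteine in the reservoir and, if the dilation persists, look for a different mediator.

Persistent dilation in that solution would not justify dropping HNO. In healthy rat mesenteric arteries, cysteine misses the recognised HNO donor Angeli's salt when the Krebs has no chelator, and EDTA restores its effect. Whether the same rescue applies to cerebral vessels or your compound is not established, so the plan includes a check.

1. Add EDTA to all your Krebs. Try about 26 µM, the conventional level, and treat it as adjustable.
2. At your working pressure, record full diameter curves to Angeli's salt with and without 3 mM cysteine. Match the buffer, timing and group of rats to the main experiment.
3. Look for a loss of potency or a smaller maximal dilation. Either is inhibition. If you find neither, the rig is failing to detect known HNO, and a negative with your compound would be uninformative.
4. Once the control works, repeat the comparison with your candidate, reading inhibition as support for HNO but not as proof.

Give your first arteries to Angeli's salt, and bring in the new compound when that control passes.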